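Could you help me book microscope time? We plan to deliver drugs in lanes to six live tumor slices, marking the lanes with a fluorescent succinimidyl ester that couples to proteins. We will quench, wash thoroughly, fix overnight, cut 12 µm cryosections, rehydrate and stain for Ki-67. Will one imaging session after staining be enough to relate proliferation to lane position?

Your schedule depends on a mark made in living tissue staying put until the end. If a marker remains free to diffuse and bind again, later handling can enlarge its apparent territory. Hoechst and SYTOX Green can spread across tumor sections on wetting, probably as residual dye reaches permeable cells, which is why their patterns must be photographed dry before staining.

Your tracer, however, forms covalent bonds to proteins. Quenching and washing dispose of the unreacted material, and fixation holds the labeled proteins in place, so rehydration has no mobile supply to redistribute.

Book the single session. Rehydrate, stain and mount as usual, capture the tracer and Ki-67 together, and define your lanes directly on those images.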